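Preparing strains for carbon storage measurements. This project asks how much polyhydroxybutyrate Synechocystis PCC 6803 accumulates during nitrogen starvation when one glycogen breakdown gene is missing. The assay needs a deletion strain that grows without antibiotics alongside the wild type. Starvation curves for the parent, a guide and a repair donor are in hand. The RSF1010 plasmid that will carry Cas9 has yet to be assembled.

1. Drive Cas9 from Ptrc, keeping its 5′ UTR and constant region. Weaker PconII designs tend to leave some of the roughly twenty chromosomes unedited, which can mask the storage phenotype.
2. Use riboswitch B, because transformants need low leak. Riboswitch C is leaky despite its low output.
3. Select without inducer, then plate on 0.25 mM theophylline. Few loci have been tested, so confirm by PCR that the wild-type allele is gone.
4. Build in PnrsB driving LVA-tagged MazF, and cure on nickel before starvation, because the plasmid otherwise persists.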